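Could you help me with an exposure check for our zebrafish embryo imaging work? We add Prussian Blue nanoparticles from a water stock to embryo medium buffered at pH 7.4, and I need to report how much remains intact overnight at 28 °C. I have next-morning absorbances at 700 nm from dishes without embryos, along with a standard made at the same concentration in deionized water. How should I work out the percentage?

Dividing by your water standard would report intact particles as destroyed. At pH 7.4 their band slides to shorter wavelengths and weakens within seconds, often by about 20%, although your medium may differ. Acid undoes this change, so it is not decomposition.

Set up fresh dishes with medium already at 28 °C, and measure a sample from each immediately after stirring in the particles. Treat that value as the dish's 100%. Next morning, read again at 700 nm, subtract the medium blank from both values, divide the morning value by the initial one, and multiply by 100.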